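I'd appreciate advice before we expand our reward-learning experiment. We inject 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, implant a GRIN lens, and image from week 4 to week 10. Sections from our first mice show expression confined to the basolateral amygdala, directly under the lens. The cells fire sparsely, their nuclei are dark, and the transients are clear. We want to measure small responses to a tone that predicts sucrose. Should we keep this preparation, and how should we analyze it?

A hasty review would reject your vector as a seizure risk and send you to GCaMP6f, costing you some of the small responses you want to measure. That concern belongs to strong expression of slow indicators in dentate granule cells, which gate excitation entering the hippocampus. There, generalized seizures can appear about 6–8 weeks after injection. Your expression is confined to the amygdala, so no granule cells carry the indicator, and the warning need not transfer. Evidence from other regions is limited, but nothing you describe calls for a redesign.

Keep GCaMP6s and your present preparation. Correct the movies for motion, extract cell traces with background removal, and register cells across days. For each trial, subtract the pre-tone baseline from the tone response. Compare the rewarded tone with an unrewarded one over training, and account for licking and movement. Summarize the effects by mouse so that cells are not counted as independent animals. Continue your normal welfare checks, and confirm lens placement and viral spread in each brain at the end.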